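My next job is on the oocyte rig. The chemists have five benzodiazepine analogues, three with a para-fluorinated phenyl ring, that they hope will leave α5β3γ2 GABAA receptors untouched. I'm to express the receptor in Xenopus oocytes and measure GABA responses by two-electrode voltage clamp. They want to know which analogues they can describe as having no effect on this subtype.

What would persuade me that an analogue has no effect? One level curve wouldn't. In patch-clamped cells with human α1β2γ2, some benzodiazepines halogenated at that para position give just such a curve and still inhibit when flumazenil is in the solution. I have different subunits and a different expression system, so I can't assume the same here. It's cheap to check, though, at one more curve each.

I'll begin with a GABA curve to locate EC10 for these oocytes. Next I'll confirm potentiation by diazepam, which also tells me γ2 is incorporated, and confirm that 3000 nM flumazenil blocks it.

For any analogue that appears silent, the deciding experiment is the full range of 0.96 to 3000 nM, run alone and again in 3000 nM flumazenil. I want four independent experiments at minimum, spread across oocyte batches. Every concentration will wash in before GABA arrives, because these drugs take time to reach their full effect. Flumazenil belongs in the wash-in as well as the GABA solution. I'll normalise the two arms separately to vehicle runs with identical timing. In the antagonist arm, the reference is GABA plus flumazenil, and I'm looking for currents beneath it.

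That reference could itself shift at this subtype. So any decrease gets a follow-up within single oocytes, going from GABA alone to added flumazenil to flumazenil with 3000 nM analogue. Other oocytes will follow the same clock with flumazenil but no analogue, so I can correct for rundown. Ending clearly below both starting measurements counts as a confirmed drop. Simply returning from a flumazenil-raised level means trying again with an antagonist that is neutral on this baseline.

I'll tell the chemists that a confirmed drop means inhibition in the presence of flumazenil. They can have "no detectable modulation at α5β3γ2 under these conditions" for analogues with two level curves, and I'll inject enough oocytes to run both.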